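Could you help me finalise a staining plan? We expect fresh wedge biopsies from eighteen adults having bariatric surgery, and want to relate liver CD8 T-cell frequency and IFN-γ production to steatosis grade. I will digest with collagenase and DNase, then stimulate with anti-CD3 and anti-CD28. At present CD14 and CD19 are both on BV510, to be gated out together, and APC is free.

Put CD14 on APC. Otherwise you will lose liver CD8 T cells that carry it, which are strong IFN-γ producers, and patient-to-patient differences in that loss could distort the relationship with steatosis.

Block Fc receptors, gate live, lymphocyte-sized CD45+CD3+CD8+ singlets lacking CD4, CD19 and CD56, and then read APC against a fluorescence-minus-one tube. Not every lab sees many of these cells, so use your first biopsies to see how excluding them changes each endpoint. Relate steatosis grade to the whole CD8 population, CD14-positive cells included.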